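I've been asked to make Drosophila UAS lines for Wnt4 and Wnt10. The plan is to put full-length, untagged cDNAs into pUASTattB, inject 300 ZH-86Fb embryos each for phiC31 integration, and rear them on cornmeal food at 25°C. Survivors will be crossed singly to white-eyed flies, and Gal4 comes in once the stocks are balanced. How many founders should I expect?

Any ordinary estimate assumes that a very potent product is harmless because its switch is off. But switches usually reduce activity without ending it, and a sensitive responder can turn the remainder into a large effect. Immunologists meet this when they mutate HLA-A2, which displays peptides to T cells, to make an unrecognisable control. The cells can still fire, probably because even a damaged ligand suffices.

My imperfect switch is the minimal hsp70 promoter, and my responder is a larva patterning its tissues with small amounts of Wnt. So the usual yield is likely to be optimistic, and I could waste weeks blaming the needles.

I should be prepared for no founders at all. In pUASTattB, untagged Wnt4 and Wnt10, like Wg, Wnt2 and Wnt6, can kill larvae or pupae without Gal4, probably through basal expression. Thousands more embryos, weaker DNA or 18°C may not help. Failure isn't certain, since labs disagree about Wg, so I'll test my own constructs. I'll order both in a backbone with two flanking gypsy insulators, inject one batch each beside a harmless control, and count survivors at each stage before ordering more.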